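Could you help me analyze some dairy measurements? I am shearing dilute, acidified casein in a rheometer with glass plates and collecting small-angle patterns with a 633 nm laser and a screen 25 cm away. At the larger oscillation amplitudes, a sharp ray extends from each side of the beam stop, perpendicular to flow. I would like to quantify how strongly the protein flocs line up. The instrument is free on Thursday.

Every image contains light scattered by the plates and optics as well as by your casein, and the hardware alone can produce such rays. Larger oscillations can bring different glass into the beam, so their onset does not establish alignment.

Start Thursday by photographing the empty cell with your usual beam position, polarization, exposure, and gain. Most importantly, repeat at several lower-plate angles, and preferably upper-plate angles, because a single blank can miss the rays. How often instruments do this is unknown.

If rays appear, clean or move to clear glass and rerun. Treat any sectors still affected as missing in every image, taking their widths from the blanks. Subtracting one background will not follow the changing plate angle.

Then plot intensity against azimuth in a fixed band of q = (4π/633 nm)sin(θ/2) outside the beam stop, with θ = arctan(r/25 cm) for screen radius r. Compare widths of reproducible peaks, and call hidden ones unresolved.

If all blanks are clear and the rays track amplitude after cleaning and reloading, keep them as evidence of oriented flocs.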